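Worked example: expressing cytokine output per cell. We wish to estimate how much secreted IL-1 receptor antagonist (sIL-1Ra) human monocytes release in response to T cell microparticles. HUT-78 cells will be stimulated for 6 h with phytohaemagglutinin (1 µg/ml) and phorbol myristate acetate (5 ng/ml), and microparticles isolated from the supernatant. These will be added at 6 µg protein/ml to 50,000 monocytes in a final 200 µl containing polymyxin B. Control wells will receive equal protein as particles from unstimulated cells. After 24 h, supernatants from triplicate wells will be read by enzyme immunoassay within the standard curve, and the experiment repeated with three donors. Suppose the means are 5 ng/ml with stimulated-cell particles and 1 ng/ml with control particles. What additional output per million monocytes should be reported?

The immunoassay gives the concentration of sIL-1Ra accumulated in the medium. Multiplying by the culture volume converts this to an amount, and subtracting the control removes both basal release and the response to particles from unstimulated cells.

Could the particles themselves supply the extra sIL-1Ra? Each well receives only 1.2 µg of particle protein, so a difference approaching a nanogram would require this one cytokine to make up nearly 0.1% of it. That is implausible for T cell membrane particles, whereas monocytes readily secrete such amounts.

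The concentration difference is 5 − 1 = 4 ng/ml.

The additional amount per well is 4 ng/ml × 0.2 ml = 0.8 ng.

Each well contains 0.05 million monocytes, so the additional output is 0.8 ÷ 0.05 = 16 ng per million.

We report **an additional 16 ng of sIL-1Ra per million monocytes plated over 24 h**, from 20 ng with stimulated-cell particles against 4 ng with control particles. The variation should be calculated across the three donors, after averaging each donor's triplicates.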